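When a measurement cannot tell a structure from what lies against it, the structure gets credit for both. Take a purified photosystem, one of the complexes that harvest light. Its spectrum includes loosely attached pigment, which looks built in until a further gentle purification removes it.

Or take an ant. You want to know which bacteria live on its surface, but you extract the entire animal. Close relatives from the gut may now enter your surface records, and separate sampling would help to sort them out.

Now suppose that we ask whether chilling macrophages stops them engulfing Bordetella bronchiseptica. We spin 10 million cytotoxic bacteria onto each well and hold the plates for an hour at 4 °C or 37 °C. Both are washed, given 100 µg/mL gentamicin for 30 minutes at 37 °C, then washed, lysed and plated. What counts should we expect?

You might predict empty plates from the cold wells. But we are extracting the whole ant again, and surviving surface bacteria are our loose pigment. Cold wells may give plenty of colonies, from these survivors or from bacteria engulfed on rewarming, so any claim of uptake in the cold also needs inside-outside staining of cells fixed while still chilled.

What you couldn't guess is the dose. Killing this organism in half an hour can demand around 1 mg/mL, ten times the enteric recipe, while real recovery can be just 0.01%. Strains may vary, so titrate from 0.25 to 2 mg/mL against the full cell-free inoculum, wash, and plate everything, choosing the lowest dose that reproducibly gives no colonies. And abandon the spin, which hastens damage and lets gentamicin inside.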